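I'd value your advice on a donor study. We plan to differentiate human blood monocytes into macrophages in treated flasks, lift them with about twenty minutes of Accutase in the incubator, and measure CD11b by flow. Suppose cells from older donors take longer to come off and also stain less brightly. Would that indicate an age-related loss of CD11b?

Standardize the harvest and check it against EDTA before crediting age. Warmer, longer Accutase digestion shifts CD11b in mouse GM-CSF marrow macrophages on treated plastic, whereas 10 minutes at room temperature leaves it comparable to EDTA. In human cells, both the shift and the remedy need checking.

Try that room-temperature digestion with gentle scraping for every donor. Give parallel flasks EDTA for 15 minutes on ice, then scrape. Compare each quantified marker within matched live-cell gates, since mouse F4/80 differs even between these harvests. Pursue the age effect if it holds with both.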